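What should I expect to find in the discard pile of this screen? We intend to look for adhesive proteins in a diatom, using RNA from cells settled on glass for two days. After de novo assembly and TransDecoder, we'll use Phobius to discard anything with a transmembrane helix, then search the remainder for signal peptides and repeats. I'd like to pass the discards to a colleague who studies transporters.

The pile is defined by a call that depends on distance from an estimated starting point. Estimates that overshoot make leading features look like interior ones, sending wanted items out with the rejects.

Alongside real membrane proteins, then, you may be giving away adhesives. TransDecoder sometimes adds residues before the true start, and Phobius can mistake the signal peptide behind them for a membrane-spanning helix. That is known in invertebrate data and worth checking in a diatom.

Before handing anything over, pull out the discards with a helix close to the N-terminus and no signal peptide. Shorten each so that it begins at the last methionine before the helix, and put it through Phobius again. Reclaim those that now have a signal peptide and no remaining helix, tagging them as provisional and comparing their starts with homologs where any exist.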